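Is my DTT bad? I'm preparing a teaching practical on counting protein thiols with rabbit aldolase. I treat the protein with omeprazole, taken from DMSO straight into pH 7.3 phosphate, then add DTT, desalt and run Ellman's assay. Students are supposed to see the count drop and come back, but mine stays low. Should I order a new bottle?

A count stays low when something remains attached to cysteine after reduction, which can happen with perfectly good DTT. The textbook disulfide comes from acid-activated omeprazole. Used at neutral pH without activation, the drug can attach through a bond that DTT cannot cleave, thought to join sulfur to benzimidazole carbon 2. DTT then prevents further modification without freeing blocked thiols or reviving lost activity. That chemistry is only lightly documented, so check it on aldolase.

First confirm that diluted DTT turns Ellman's reagent yellow. Then treat one protein sample with your usual drug and another with freshly acid-activated drug, matching the final pH, and include a drug-free control. Sample each before and after 15 minutes in 5 mM DTT. Spin, desalt thoroughly and measure protein again, since precipitation can mimic thiol loss. Assay in SDS at 1 cm and calculate thiols per subunit as ΔA412/(13,600 × subunit molarity).

If only the acid-activated sample recovers, use that preparation for class. To check whether the stubborn sample simply holds a buried disulfide, reduce it again while denatured.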